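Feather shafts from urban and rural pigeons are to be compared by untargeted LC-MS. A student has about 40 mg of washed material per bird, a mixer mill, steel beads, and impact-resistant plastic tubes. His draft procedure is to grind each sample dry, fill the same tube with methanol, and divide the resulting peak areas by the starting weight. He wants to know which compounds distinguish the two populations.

**1. Which change to the draft matters most?**

He should put the dry powder in a fresh tube before it meets solvent. The beads score the plastic, however tough its grade, and methanol then leaches contaminants from it. Filtering against blanks removes the extra peaks, but feather compounds suppressed by those contaminants stay weak or missing. Changing tubes costs some powder, which weighing accounts for.

**2. What should he do at the bench?**

He rinses the grinding tubes three times with methanol, washes the beads three times each with water and isopropanol, and dries both fully. He vacuum-dries the shafts until their weight is steady, then mills short pieces dry with three beads. He starts at about 30 seconds and settles on the shortest time at which blank-filtered feature counts plateau.

Next, he pours the powder alone into a clean, tared tube, without scraping or rinsing, and weighs it. He adds 1 mL of methanol, sonicates for one hour in an ice bath, and centrifuges until clear. He evaporates a fixed volume of supernatant under vacuum at room temperature, redissolves it in 100 µL of 1:1 acetonitrile and water, and loads a glass insert. A pooled extract shows which injection volume yields the most features with little saturation.

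Blanks follow the whole route, including grinding and a mock transfer. He rejects features under three times the blank and divides the rest by the transferred mass.

**3. How can he tell whether this helps with feathers?**

The advice rests on limited evidence from hair preparation, although it plausibly holds for other hard, dry materials. He should compare feature counts and total signal in transfer blanks with those in blanks extracted inside milled tubes. He should also search the feather spectra for evenly spaced polymer peaks, because empty tubes may wear differently and plastic fragments can accompany the powder.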